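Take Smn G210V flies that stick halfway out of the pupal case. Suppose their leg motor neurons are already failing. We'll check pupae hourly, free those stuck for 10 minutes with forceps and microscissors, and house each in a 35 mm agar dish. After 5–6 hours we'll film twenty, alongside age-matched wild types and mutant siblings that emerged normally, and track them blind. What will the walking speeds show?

Let's follow a fly from its case to its speed. Getting out takes coordinated muscular effort, so by picking stuck flies we probably collect the weakest mutants. Those that never start emerging are left behind, and the stronger ones become our sibling group.

Next we cut it free. Could injury produce the slowness? We could nick a leg, and with hourly checks a fly may have been trapped for over an hour, drying out or hardening in an awkward posture. To explain a large group difference, though, damage would have to affect most of the twenty. Careful cutting of an already open case should mostly spare the animal, and torn or bent legs are visible. Handling may add to the deficit, but we already have failing motor neurons, which rescue won't repair.

Then it spends 5–6 hours on agar, which limits drying and allows recovery and cuticle hardening. The weakest may die or fall and fail to right themselves. If they disappear from the tracking, our average rises, shrinking the difference without plausibly reversing it. We should count deaths and keep living, motionless flies in the results.

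So we expect the freed mutants to be much slower than wild types, with many barely moving or stumbling through short bouts. Normally emerged siblings should do better, probably falling between the two or near wild type. Speed alone won't locate the defect in neurons, but cutting some wild types free at emergence would show how much our handling contributes.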